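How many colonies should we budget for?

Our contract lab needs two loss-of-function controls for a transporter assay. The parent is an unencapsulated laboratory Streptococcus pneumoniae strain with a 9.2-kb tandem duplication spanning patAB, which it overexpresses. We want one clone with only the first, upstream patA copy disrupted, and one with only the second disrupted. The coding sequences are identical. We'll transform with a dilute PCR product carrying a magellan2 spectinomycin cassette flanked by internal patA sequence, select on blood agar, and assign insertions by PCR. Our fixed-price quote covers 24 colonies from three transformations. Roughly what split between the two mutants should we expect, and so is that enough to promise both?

Identical targets suggest an even split, in which case the chance of missing either mutant among 24 colonies is about one in eight million. That calculation requires both equal recombination and equal recovery of the resulting cells.

The donor sees the same homology at each copy, so uptake and mismatch repair should favour neither. A separation of 9.2 kb makes replication-related dosage negligible, and dilute DNA makes double insertions rare. Recombination across the repeats can collapse the duplication, however, leaving some resistant colonies that are neither desired mutant.

The copies do differ in their surroundings. The first retains its native upstream sequence, whereas the second lies beyond a newly formed junction. Duplication alone would give only about twice the normal expression, so the overexpression may instead come largely from a strong promoter reading across that junction. The two insertions would then be quite different events. One would disrupt a nearly quiet gene, while the other would place the cassette in a heavily transcribed unit and remove most of the cell's efflux. Heavy transcription could affect integration or marker expression, and abundant truncated PatA could impair growth. Read-through might also help the marker, so the direction is uncertain, but the first-copy insertion is the less disruptive change.

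All three transformations would share any such bias. If second-copy clones make up 5% of colonies, a screen of 24 misses them about 29% of the time, and at 1% it misses them about 79% of the time.

Budget for a strongly uneven split, with most or all of the 24 in the first copy and only zero to a few in the second. This skew is a risk inferred from the gene arrangement, held with modest confidence, but it makes 24 colonies insufficient for a guarantee. Promise the first-copy mutant and quote the second as best effort.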